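**Validating modified receptors**

A hasty reader takes equal growth of two yeast strains to mean equal splicing of a gene needed for growth. Yet with a moderately efficient splicing reporter, a mutant can make much less protein and still grow, because cells need very little of it.

Equal bacterial burdens mislead too. A Borrelia mutant with a real colonisation defect can match its parent in immunodeficient mice, probably because both approach the host's ceiling. Lowering the dose separates them. Each test can be passed with much less than normal ability.

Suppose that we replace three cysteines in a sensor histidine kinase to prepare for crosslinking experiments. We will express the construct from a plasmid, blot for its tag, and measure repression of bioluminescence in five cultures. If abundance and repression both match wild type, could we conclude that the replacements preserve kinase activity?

Repression, like growth or burden, is a downstream result with an upper limit, and a much weakened kinase can attain it. We could unknowingly build every crosslinking experiment on a damaged enzyme. The blot shows only that it is present, so clearing the construct requires a direct assay.

1. Record it as sufficient for reporter control, with kinase activity undetermined.
2. Purify it alongside wild type and a phosphoacceptor histidine-to-alanine control.
3. Measure autophosphorylation with [γ-32P]ATP at least three times, within wild type's linear range.
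4. Compare slopes per protein, and accept the construct only if its confidence interval lies above a preset cutoff. Half of wild type is a reasonable, arbitrary starting point.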